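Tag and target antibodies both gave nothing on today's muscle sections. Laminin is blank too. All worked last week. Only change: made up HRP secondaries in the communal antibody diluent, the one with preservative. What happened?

The preservative is almost certainly sodium azide, which inhibits HRP. That would blank every stain using those secondaries, including laminin. Your primaries and tissue are probably fine.

1. Check the diluent label or ask whoever made it. To confirm, dilute the secondary in the communal diluent and in plain PBS, then add a few microlitres of each to your substrate, or TMB if you have it. Weaker or absent colour from the communal tube implicates the diluent. If both stay blank, try fresh substrate and peroxide, then another vial of secondary.
2. Discard the diluted secondaries and remake them from stock in azide-free buffer, such as PBS or TBS with 1% BSA, at last week's dilution. The stocks should be fine unless diluent was added to them.
3. Try rescuing today's slides if they have not dried out or been permanently mounted. Wash three times for ten minutes, apply fresh secondary for an hour, wash and develop. Start with the laminin slide, since it should give an obvious outline around every fibre.
4. If the signal is weak, reapply the primary or start on spare sections. Use fresh sections for anything quantitative, because the old secondary will occupy some binding sites.

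You can still use the communal diluent for unconjugated primaries, provided you wash well afterwards. If it does contain azide, label it "not for HRP" to spare the next person.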